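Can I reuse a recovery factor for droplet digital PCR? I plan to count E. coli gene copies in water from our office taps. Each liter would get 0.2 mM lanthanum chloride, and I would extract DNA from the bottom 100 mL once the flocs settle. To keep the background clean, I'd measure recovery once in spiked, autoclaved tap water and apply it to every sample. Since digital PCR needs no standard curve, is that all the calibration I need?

**Best answer:** Measure capture in your tap water without autoclaving it. Lanthanum can collect over 60% of the cells from autoclaved water yet only about 10% from the same water fresh. You keep 10% of the volume, so that would be no enrichment, and digital PCR cannot count cells you poured away.

Spike four fresh liters with about 10⁶ CFU of E. coli each. Give two of them 20 mM sodium bicarbonate, then give all four 0.2 mM LaCl₃. Mix for 20 minutes, settle for an hour, draw off 900 mL and homogenize the rest. Assay DNA from both portions and multiply each concentration by its volume. Capture is the floc's copies divided by the total. That describes the split, so extraction losses need their own check.

Bicarbonate can lift E. coli capture to about 80% or more at this load, though your supply may respond differently, and some need no help. Leave it out if lanthanum alone exceeds 60%, and adopt it if it clearly rescues a value near 10%. If neither gives the sensitivity you need, concentrate another way.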